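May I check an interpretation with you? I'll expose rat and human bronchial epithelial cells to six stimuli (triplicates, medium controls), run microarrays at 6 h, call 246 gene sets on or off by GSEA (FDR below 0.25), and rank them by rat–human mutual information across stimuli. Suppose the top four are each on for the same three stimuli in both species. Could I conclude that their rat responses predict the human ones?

Mutual information is dependable when there are enough independent observations to estimate the joint frequencies. Here each gene set supplies six paired calls to fill a two-by-two table. Triplicates improve each call but add no stimuli. A perfect match with three on and three off gives the maximum of one bit, so the issue is how easily chance reaches that maximum.

If a set is on for three stimuli in each species, there are 20 possible human patterns, and one matches the rat pattern. Chance agreement is therefore 5%. Only some of the 246 sets will have that balance. As a rough illustration, independent calls that are on half the time would give about one such perfect match across the screen, while calls that are on a fifth of the time would give about 0.1. Four independent matches would then be somewhat surprising, or even very surprising.

However, gene sets are not independent. They share genes and respond to common programmes, so four matches can easily be one event counted four times. If all four share the same three stimuli, shuffling the human stimulus labels reproduces all four matches in one of every 20 shuffles, even before allowing for other sets that could have matched. Three strong stimuli and three weak ones could also produce agreement with little pathway specificity. Real conservation is biologically plausible, but this ranking cannot separate it reliably from selected coincidence.

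Prediction cannot be concluded from this result, and the four sets are only candidates. The next steps are to check their leading-edge genes for overlap and to permute whole stimulus labels, repeating the full ranking to preserve correlations between sets. The candidates should then be fixed in advance and tested on new stimuli, roughly twenty or more, to see whether rat calls predict human calls better than the base rate.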